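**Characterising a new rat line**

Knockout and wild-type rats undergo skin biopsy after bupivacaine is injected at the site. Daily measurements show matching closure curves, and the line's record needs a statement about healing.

Recording "gene not required" is customary, but bupivacaine can slow healing for days and erase genotype differences despite equal dosing and unchanged closure dates.

1. **Repeat without it.** Randomise both genotypes to saline or bupivacaine, all with vet-approved alternative analgesia. The evidence comes from mice and is mixed, so check in rats.
2. **Compare genotype gaps over days 0–5,** using areas relative to day 0, because wounds catch up later. Slower wild types and a narrower gap under bupivacaine indicate masking.
3. **Record "unresolved under bupivacaine" meanwhile,** because overlap cannot establish dispensability.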